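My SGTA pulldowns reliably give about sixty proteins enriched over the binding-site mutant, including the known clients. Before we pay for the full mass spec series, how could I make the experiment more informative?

I'd add a condition that separates direct clients from proteins that come along with them. Your mutant tells you which proteins depend on the binding site, but those sixty could include clients, their partners and proteins that SGTA only met after lysis.

The most useful addition is a mixing control, because lysis exposes transmembrane segments that SGTA will readily bind. Grow tagged cells in heavy SILAC medium and untagged cells in light, then mix them before lysis. Partners bound in the cell stay mostly heavy, while those acquired afterwards approach 1:1. Rapidly exchanging real partners also approach 1:1, so don't discard those outright. A cheaper version is to mix bait cells with cells expressing a differently tagged client and blot for it.

To sort out indirect binders, add a mutant in another domain. Assuming yours affects the C-terminal client-binding region, a TPR mutant tests dependence on Hsp70 and Hsp90, while an N-terminal mutant tests dependence on UBL4A and BAG6. If you can afford only one extra biological condition, though, I'd use proteasome inhibition, such as 10 µM MG132 for four hours, in both wild type and mutant. It should reveal short-lived clients you currently miss.

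Run four independent replicates, include untagged cells, and match bait levels as near to endogenous as you can. Measure the input lysates too, so that changes in abundance aren't mistaken for changes in binding. Label-free DIA is usually economical for this, with TMT a good alternative if everything fits in one set. Keep the pulldown short and low in detergent, which competes for hydrophobic clients.

Before paying, annotate the existing sixty for transmembrane segments, signal peptides and known complexes, which may show you which comparison matters most. Then pilot the new conditions by blotting for two known clients, and ask the facility to randomise the run order.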